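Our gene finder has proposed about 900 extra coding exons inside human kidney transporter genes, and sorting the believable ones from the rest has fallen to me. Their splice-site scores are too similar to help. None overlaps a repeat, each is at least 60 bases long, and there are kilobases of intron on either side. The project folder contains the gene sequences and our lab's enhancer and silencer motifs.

Ordinarily I would sort by motif density within each prediction, but that flatters pseudo-exons wherever the whole region lacks silencers. A true exon usually has fewer silencers and more enhancers than its own introns.

So I'll compute (De − Di) / max(De, Di) per motif list, assigning zero when nothing matches. De is the covered share of the candidate, minus three bases at either edge. Di is the covered share of two pooled 100-base flanks, beyond gaps of 20 bases upstream and 6 downstream. I want enhancers above zero and silencers, which benefit most, below it.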